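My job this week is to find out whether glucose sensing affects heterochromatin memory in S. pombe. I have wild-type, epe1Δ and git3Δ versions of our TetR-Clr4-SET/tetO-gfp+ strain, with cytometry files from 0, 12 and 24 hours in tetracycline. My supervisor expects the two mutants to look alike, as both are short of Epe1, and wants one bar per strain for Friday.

The usual bar shows final GFP-off fraction over initial, but that assumes equally silenced starting cells. Although git3Δ increases boundary spreading, it is already leaky at this reporter, whereas epe1Δ is not. Weak silencing could pass for forgetting, and no ratio repairs different starting chromatin. The defect is thinly documented, so I will overlay our zero-hour histograms with silenced and unsilenced controls, fixing the off gate on GFP-negative cells. Strains matching wild type get a retention bar. A shifted strain gets reported as having an initial silencing defect, with inheritance undetermined.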